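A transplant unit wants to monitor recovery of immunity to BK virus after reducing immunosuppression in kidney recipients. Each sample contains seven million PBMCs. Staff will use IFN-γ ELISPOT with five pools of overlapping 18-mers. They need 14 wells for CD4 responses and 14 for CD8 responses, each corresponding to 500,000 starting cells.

How can one sample fill every well?

Separate once with anti-CD8 Dynabeads and divide each fraction among 14 wells. Bead-bound CD8 cells alone respond about as strongly as CD4-depleted PBMCs. Two depletions would require double the blood.

Why not select CD4 cells?

On beads they may yield only a third of their spots, perhaps because accessory cells are missing.

How much of each peptide is needed?

CD8 wells need 3.3 µg/ml. Give CD4 wells 0.33 µg/ml, since the higher dose may reduce counts threefold. Both CD4 penalties are thinly supported, so check them in known responders.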